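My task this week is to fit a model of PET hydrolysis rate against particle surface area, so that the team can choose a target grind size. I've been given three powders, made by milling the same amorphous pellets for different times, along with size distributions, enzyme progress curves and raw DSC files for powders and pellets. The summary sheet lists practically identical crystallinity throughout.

Milling time varies along with size. Longer grinding could have turned mobile amorphous PET into less digestible rigid amorphous PET at unchanged crystallinity, distorting my surface-area fit.

I'll measure each first-heating glass-transition step between baselines extrapolated to its midpoint, dividing W/g by the heating rate in K/s for ΔCp. Then mobile = ΔCp/(0.405 J/(g·K)), and rigid = 1 − crystallinity − mobile. Only powders matching the pellets on all three fractions, within uncertainty, enter my model. I'll have any others remade from pellets frozen in liquid nitrogen and milled cold.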